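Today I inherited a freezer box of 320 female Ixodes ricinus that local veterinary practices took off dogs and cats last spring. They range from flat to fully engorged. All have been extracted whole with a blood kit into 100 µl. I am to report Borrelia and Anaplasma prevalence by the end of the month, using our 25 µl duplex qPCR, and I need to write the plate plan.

Most people would load 10 µl for sensitivity and worry only about the fat ticks. I could undercount that way, because even flat ticks from pets can give inhibitory extracts that the kit does not clean up. I would see no late curves to warn me, just blanks. Nor would an Anaplasma signal prove that Borrelia could amplify in that well.

I will plan on 2 µl, undiluted, in duplicate. At 100 copies per eluate, my best detection probability is 1 − exp(−100 × 4/100), or 98%, which I can accept.

Other labs report mixed experiences, so I need my own check. From the first plates I will pick 48 negatives covering dogs, cats and all feeding stages. Each gets tested at 2, 5 and 10 µl with both targets spiked into the master mix, alongside a spike-only control. I will look at Cq and tally complete failures separately by target. Zero in 48 puts the upper 95% limit near 6%. If anything fails at 2 µl, I will validate a lower volume and repeat my negatives there.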